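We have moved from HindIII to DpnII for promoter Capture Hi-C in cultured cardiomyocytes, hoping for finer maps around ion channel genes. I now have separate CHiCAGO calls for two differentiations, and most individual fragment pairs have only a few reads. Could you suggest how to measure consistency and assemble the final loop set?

Compare positions by distance in base pairs. DpnII spreads your reads over many small fragments, so a recurring loop can easily miss an identical-fragment match.

First drop trans and bait-to-bait contacts. For every call, record how far away the closest same-bait call lies in the other differentiation. Pick your tolerance from that histogram. Begin at 20 kb, which can suit four-base cutters too, although it will not resolve single enhancers however short your fragments are. State both exact and tolerant agreement, with the number of calls you divided by.

Exact agreement is commonly a fifth or slightly less for CHiCAGO, under a tenth for ChiCMaxima and up to half for GOTHiC, but a higher rate need not mean truer loops. Findings conflict between labs, so run ChiCMaxima as well and measure both under identical rules. Inspect quantile-normalized, smoothed profiles to see whether unmatched calls share a peak.

For your final CHiCAGO set, run the two differentiations jointly, and consult both callers at your key channel genes.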